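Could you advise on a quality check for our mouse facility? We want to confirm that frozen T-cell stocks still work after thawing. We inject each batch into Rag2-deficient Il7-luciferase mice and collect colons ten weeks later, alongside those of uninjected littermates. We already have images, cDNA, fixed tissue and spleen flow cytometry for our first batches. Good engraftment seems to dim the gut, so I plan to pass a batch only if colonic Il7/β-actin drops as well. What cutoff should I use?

Please remove that requirement, because it could reject good batches. Successful reconstitution can lower the light and raise Il7/β-actin.

Your uninjected mice have spare IL-7, which drives overgrowth of the epithelium that produces it. Working T cells consume the excess, and the overgrowth recedes. The camera registers those missing cells, but qPCR barely does, since their Il7 and β-actin disappear together. Consumption also appears to release Il7 from receptor-dependent repression, nudging the ratio upward.

Here is what I would do.

1. Base acceptance on engraftment by flow cytometry for now.
2. Measure crypt height and producers per crypt, and scale by crypt number to estimate producers per colon.
3. Divide the injected-to-uninjected light ratio by the corresponding producer ratio. A value above one should accompany higher Il7/β-actin.
4. Score colitis, because leukocyte RNA can dilute Il7 and conceal a rise.

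Not every lab finds this pattern, so verify it with fresh cells that you trust. Set any imaging or qPCR limits from those recipients, at the same ten-week endpoint.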